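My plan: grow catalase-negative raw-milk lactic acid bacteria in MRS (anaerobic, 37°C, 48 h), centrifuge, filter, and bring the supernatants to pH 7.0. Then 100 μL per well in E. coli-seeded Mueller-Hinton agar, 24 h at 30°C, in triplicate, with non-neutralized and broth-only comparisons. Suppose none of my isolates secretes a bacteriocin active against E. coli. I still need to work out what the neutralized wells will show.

Consider what your bacteria release and what reaches an E. coli cell beside the well. For 48 hours they ferment glucose, producing lactic acid and sometimes acetic acid. Being catalase-negative, they could also accumulate hydrogen peroxide, which would survive neutralization and mimic a bacteriocin. However, making it requires oxygen, and your cultures are anaerobic. They meet air briefly during transfer and centrifugation, and production essentially ends once you filter them out. A visible zone would need roughly millimolar peroxide, given dilution in the agar and E. coli's own catalases and peroxidase. Ordinary handling is unlikely to supply that, although prolonged aeration before filtering could.

The E. coli cell then meets lactate, acetate and the sodium added during neutralization. At around pH 4, much of the acid is uncharged and can enter and acidify the cell. At pH 7.0, less than 1% is uncharged, and Mueller-Hinton agar keeps it near neutrality. The remaining salts, roughly 0.1 to 0.3 M in the well, are within what E. coli tolerates and become more dilute as they diffuse. The cell should therefore keep dividing through the incubation at 30°C.

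Your neutralized wells should show no inhibition zones, with lawn growing up to the edge, as it should around the broth-only wells. Non-neutralized supernatants from good acid producers will probably give modest zones. Losing those zones at pH 7.0 is the expected pattern for acid inhibition without an active bacteriocin.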